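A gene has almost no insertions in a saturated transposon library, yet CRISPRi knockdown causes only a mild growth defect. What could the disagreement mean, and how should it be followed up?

Most likely the gene is essential or nearly so, and the knockdown leaves enough product for growth. Many enzymes are made in considerable excess, so even 90% repression can have little effect. I would consider these explanations in order:

1. Knockdown is incomplete or too brief. Test three or four guides targeting the nontemplate strand near the 5' end, and measure repression by RT-qPCR or, preferably, protein level. Keep cultures growing in full inducer for 15 to 20 generations by serial dilution, since stable proteins must be diluted out. If growth stalls and then recovers, sequence dCas9 and the guide for escape mutations.

2. The gene matters mainly under the library conditions. A modest defect can eliminate mutants during pooled outgrowth, as can sensitivity to the selection antibiotic. Repeat the knockdown in the library's medium and at its temperature, ideally in competition with a nontargeting control.

3. The insertions are polar on an essential downstream gene. Check the operon and the orientation of any surviving insertions. CRISPRi is usually polar too, so measure the downstream transcript and test complementation with your gene alone.

4. The gap is technical. Short genes, few TA sites for mariner, nucleoid protein occupancy and discarded multimapping reads can all mimic essentiality. Check this first because it needs no experiments.

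The deciding experiment is an in-frame deletion, attempted in parallel with and without an inducible copy elsewhere. Recovering deletions only with the second copy, followed by loss of growth without inducer, is strong evidence of essentiality. If that promoter leaks too much, weaken the ribosome binding site or add a degron.

If deletions arise readily without complementation, the gene is probably dispensable under those conditions. Sequence two or three independent mutants before concluding that, since a suppressor or a duplication retaining the gene can give the same result.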